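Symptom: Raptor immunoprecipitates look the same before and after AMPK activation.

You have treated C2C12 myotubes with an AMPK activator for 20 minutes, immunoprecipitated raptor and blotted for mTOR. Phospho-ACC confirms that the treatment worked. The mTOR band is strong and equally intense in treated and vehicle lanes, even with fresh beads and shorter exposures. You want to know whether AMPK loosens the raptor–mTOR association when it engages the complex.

Immunoprecipitate AMPK instead, and measure the ratio of mTOR to raptor that comes down with it. A raptor antibody collects complexes from the whole cell, and few may be attached to AMPK. If 2% are attached and half of those lose mTOR, your band dims by 1%, which a blot cannot resolve.

1. Choose an antibody against total AMPKα, so that you capture the kinase in both conditions.
2. Check that the interactions survive lysis. Start with 0.3% CHAPS and phosphatase inhibitors, because Triton X-100 separates raptor from mTOR.
3. Run a pilot, allowing milligrams of lysate. Divide the fraction of input raptor recovered by the fraction of AMPK recovered to estimate the bound share. Washing losses make this estimate low.
4. Precipitate AMPK from treated and vehicle lysates alongside IgG controls. Blot for AMPK, raptor and mTOR, exposing eluates separately if they are faint. Confirm that inputs are steady.
5. Calculate mTOR/raptor and raptor/AMPK. A drop in the first with no change in the second indicates altered composition. If raptor and mTOR fall together, AMPK is just holding less complex.
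6. Check that removing raptor from the cells removes mTOR from the eluate, and that AMPK inhibition prevents any shift. Run any activity assays on the AMPK precipitate too.
7. If lysate remains, repeat the raptor pulldown in parallel to see whether the change is restricted to the bound pool.

This fix fails if binding is too brief to capture. Raptor remains the right bait for questions about total mTORC1, or if altered complexes build up after release. Support for the approach comes mainly from one laboratory's semiquantitative Akt blots, so let your controls decide whether it transfers. A lower ratio could also mean that AMPK prefers raptor already free of mTOR, and it does not establish an effect on downstream signaling.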